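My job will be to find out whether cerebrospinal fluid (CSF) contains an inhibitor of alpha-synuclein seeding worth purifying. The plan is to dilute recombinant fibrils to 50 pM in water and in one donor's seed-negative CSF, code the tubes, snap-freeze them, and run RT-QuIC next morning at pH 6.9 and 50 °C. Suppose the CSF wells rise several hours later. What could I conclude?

Both arms get the same treatment, but in different media. A shared step cancels out only if it affects both equally. Otherwise, the control may be the thing that has moved.

That is a real possibility here. Dilute fibrils in water can seed markedly faster after one freeze-thaw, and more so after five, perhaps through fragmentation, whereas those in CSF show no obvious change. The gap could thus arise with no inhibitor at all, and I would be fractionating CSF for nothing. True inhibition is possible as well, since CSF suppresses seeding in one laboratory's assay and enhances it in another's. This design can't separate the explanations.

I'll thaw a single-use aliquot of concentrate and make both dilutions just before loading, with frozen counterparts and unseeded controls on the same plate. Real inhibition should persist in the fresh pair. I'll also give several donors' negative CSF the identical dose, because donors can differ by hours, and treat any conversion of those lags into seed quantities as approximate.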